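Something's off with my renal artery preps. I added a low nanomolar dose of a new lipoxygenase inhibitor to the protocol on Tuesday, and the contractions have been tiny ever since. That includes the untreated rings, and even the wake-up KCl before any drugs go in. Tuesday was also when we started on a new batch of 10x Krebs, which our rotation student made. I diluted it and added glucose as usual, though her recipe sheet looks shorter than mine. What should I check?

Check the new Krebs for calcium first. CaCl2 is often left out of 10x stocks to prevent precipitation, so her recipe may assume you add it on dilution. KCl contractions need extracellular calcium, and their failure before any drug goes in points strongly to the buffer.

Compare the sheets, then add CaCl2 to your usual concentration, typically 1.6 to 2.5 mM, to a poorly responding ring in KCl. A contraction within minutes all but confirms it. From then on, add calcium last to the diluted, gassed buffer, and remake any high potassium solution prepared from that stock.

Bicarbonate is also commonly omitted, so check that the warm, gassed buffer is at pH 7.4. If it is missing, add your usual amount, normally 25 mM. If both are listed, look for precipitate or a weighing error, and compare neighboring rings in her batch and fresh Krebs made from your recipe.

Inhibitor carryover is unlikely at low nanomolar levels. Only if fresh buffer also fails would I clean the baths, replace the tubing and check calibration.

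Repeat the experiments run since Tuesday, as they cannot tell you what the inhibitor does, and write the required additions on the stock bottle.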